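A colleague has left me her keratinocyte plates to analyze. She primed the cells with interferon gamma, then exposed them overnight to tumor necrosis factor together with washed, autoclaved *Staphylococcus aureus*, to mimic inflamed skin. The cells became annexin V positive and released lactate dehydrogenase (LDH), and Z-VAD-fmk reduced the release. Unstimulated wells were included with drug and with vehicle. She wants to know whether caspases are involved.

Normally I would read this rescue as caspase involvement. That can mislead with live *S. aureus* in the epithelial cytosol, because Z-VAD-fmk also inhibits staphopain A, a bacterial protease that promotes apoptosis-like death. These bacteria were autoclaved, though, so they supply no active enzyme, and the standard reading holds.

I will subtract the matching unstimulated values and calculate protection as 1 − (drug LDH / vehicle LDH). Then I will tell her that the result supports caspase involvement, with the routine qualification about host cathepsins and calpains.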